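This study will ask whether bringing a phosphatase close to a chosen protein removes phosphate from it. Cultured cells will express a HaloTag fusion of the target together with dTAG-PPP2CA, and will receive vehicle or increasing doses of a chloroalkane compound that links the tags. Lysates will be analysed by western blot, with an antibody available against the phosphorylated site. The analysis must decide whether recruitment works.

The primary outcome will be phospho-signal divided by total target signal in each sample. Gel mobility will also be recorded. Normalising to a housekeeping protein is inadequate, because a compound that merely lowers target abundance would appear to succeed. HDPIC and PhosTAC7 deplete TFEB-Halo in U2OS cells without producing its dephosphorylation shift. Whether other fusions or cell types share this loss is not established, so the analysis has three stages.

1. Cells carrying the target but no tagged phosphatase will receive vehicle or the highest planned dose for the planned time. Total target, including every band and any smear, will be compared against a loading control on one blot. A decrease will show depletion independent of recruitment.
2. The dose series will be run with active PPP2CA and with its inactive H118Q mutant.
3. Targeted dephosphorylation will be reported only where a shift or reduced ratio requires both compound and active enzyme.

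A Halo pairing that preserves its target and passes these controls will be retained. Any work on TFEB will use bromoTAG and dTAG fusions bridged by BDPIC.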